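How can taking sodium out of a sample give you more sodium-bound ions? In mass spectrometry of plasma, it does so for polar amino acids that leave the separating column after the sodium. Probably the salt was stifling ionisation, and enough survives desalting to form the ions. The earliest amino acids lose signal instead.

Now take an enzyme assay for oxidised glutathione in blood. A protective reagent is first washed out with dichloromethane, and the samples then read about half as high as unwashed standards, probably because dissolved solvent slows the enzyme. In both cases, something travelling with the target seems to hamper the reaction that reveals it.

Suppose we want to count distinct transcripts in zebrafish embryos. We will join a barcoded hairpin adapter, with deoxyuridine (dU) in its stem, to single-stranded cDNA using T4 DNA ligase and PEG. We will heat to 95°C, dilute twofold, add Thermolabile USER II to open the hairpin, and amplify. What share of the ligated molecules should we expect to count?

Notice that one reaction has to run in the remains of another. Such leftovers can hold an enzyme back, and a cleaner control gives no warning because it lacks them. Our spent ligation corresponds to the solvent-washed blood, and USER II to the assay enzyme. Closed hairpins amplify poorly, so we should expect an undercount, with rare transcripts apparently absent.

The size is something you have to be told. USER II cuts about 97% of free adapter in ligation buffer, but only about 10% of ligated product in the heated reaction. Carryover is probably responsible, though no inhibitor has been identified. So bring the 20 µL ligation to 50 µL with water, purify it on a silica column that retains short single strands, and elute in 16 µL. Add 2 µL each of 10× CutSmart and USER II, and incubate for 15 minutes at 37°C. Keep the dU in the stem, where it is cut better than in the loop. You should lose about 9% on the column and open about 86% of the rest.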